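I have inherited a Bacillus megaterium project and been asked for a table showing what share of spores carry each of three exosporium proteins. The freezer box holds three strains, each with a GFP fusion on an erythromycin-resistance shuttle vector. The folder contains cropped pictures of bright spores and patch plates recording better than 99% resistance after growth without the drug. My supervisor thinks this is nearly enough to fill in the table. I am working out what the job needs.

Records like these arise when someone photographs good spores and lets resistance stand in for labeling. However, a resistant colony tells me only that a viable spore held the marker. To glow, that spore needed its mother cell to express the fusion, and the protein had to mature, assemble and remain attached. Plasmid strains can give many dark spores even above 99% retention. The cause is unknown, so no segregation calculation will fill my table.

My priority is therefore to integrate each fusion in single copy at the amylase gene. I expect less brightness but labeling above 90%. That guidance comes from one species' exosporium proteins, with no firm figure for the plasmid dark fraction, so I must measure both versions.

I will keep each native promoter and ribosome binding site, since swapping them can change localization. If we later want two colors, I will integrate the fusions in tandem with a terminator between them.

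For each strain, I will mark a few hundred spores in brightfield before scoring fluorescence against untagged spores. With n spores scored, I will report p = fluorescent spores / n and standard error sqrt(p(1 − p)/n). I will repeat this on independent preparations and list patterns among labeled spores separately.

I will also measure retention in the very plasmid batches I image. Any dark fraction beyond the drug-sensitive fraction is not explained by marker loss, and I cannot call it natural variation without the integrated comparison. I will compare patterns too, because extra copies sometimes broaden them.

Imaging sporulating cells should distinguish absent expression, failed assembly and later shedding. If signal stays cytoplasmic, I will tag the other end, and unfused GFP will reveal nonspecific adsorption.

Finally, I will test each fusion in its deletion mutant alongside the untagged gene, because correct localization does not prove function. The existing plasmid pictures can still serve as a qualitative screen.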